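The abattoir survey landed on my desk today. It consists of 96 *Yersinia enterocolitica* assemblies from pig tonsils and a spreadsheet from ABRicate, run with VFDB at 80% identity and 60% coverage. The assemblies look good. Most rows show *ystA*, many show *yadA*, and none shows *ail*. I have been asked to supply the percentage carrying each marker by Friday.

I cannot put zero for *ail* yet. Isolates with *ystA* and a virulence plasmid gene usually have it, so these look like missed calls. This screen can lose *ail* across the whole species while reporting other genes normally, probably because its reference is too divergent. Good assemblies would not help with that.

First I will see which species supplied our installed entry. Then comes the test that matters most, which is putting a known *ail*-positive biotype 4 genome through the identical command. Borrowing a *Y. pseudotuberculosis* control will not do, since it can pass while every *Y. enterocolitica* carrier fails. If my control comes back blank, the spreadsheet tells me nothing about *ail*.

Next I will run Bakta on all 96, pull out candidates and align them to *Y. enterocolitica* Ail, watching for OmpX under a similar label. My cutoffs must separate known carriers from non-carriers, and I will compare the calls with sequence types.

Friday's figure will include methods, database version, thresholds and control results. If I have not finished, I will report carriage as undetermined.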